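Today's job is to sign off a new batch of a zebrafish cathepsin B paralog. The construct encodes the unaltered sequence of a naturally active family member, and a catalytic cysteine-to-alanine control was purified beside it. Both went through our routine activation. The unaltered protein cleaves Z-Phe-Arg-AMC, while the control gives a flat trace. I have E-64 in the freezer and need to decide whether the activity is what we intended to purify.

Would E-64 mislead me here? It can when a naturally dead paralog has had its cysteine repaired, because the rest of that altered active site may still bind inhibitors poorly. This protein is naturally active and unaltered, so that concern does not apply. I will give it fifteen minutes with 10 µM E-64, hold a vehicle sample equally long, and divide the inhibited initial slope by the vehicle slope after blank subtraction. I expect almost nothing to remain. Substantial residual activity would send me looking for bad inhibitor or contamination.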